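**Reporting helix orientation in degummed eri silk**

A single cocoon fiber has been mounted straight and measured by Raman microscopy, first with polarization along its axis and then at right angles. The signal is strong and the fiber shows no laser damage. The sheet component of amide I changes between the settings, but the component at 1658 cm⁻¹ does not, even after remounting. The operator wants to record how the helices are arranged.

Axial α- and 3₁-helices have nearly equal and opposite amide I polarizations. A fiber holding both can therefore look isotropic at 1658 cm⁻¹ however carefully it is mounted. Amide III cancels at a different mixture and can expose the alignment.

**Action.** Extend the fit to 1150–1750 cm⁻¹, letting only heights differ between the spectra and preserving their relative scale. Resolve 1266 and 1241 cm⁻¹ among roughly six amide III peaks, and separate 1416 cm⁻¹ from its neighbors. Evaluate P = (I∥ − I⊥)/(I∥ + I⊥) for each. Repeat on fresh spots, and vary the widths beside 1266 cm⁻¹ to check stability.

**Interpretation.** Record "oriented, probably both helix types" when 1266 and 1416 cm⁻¹ are clearly polarized. Record "consistent with random" only when all four bands sit near zero with little uncertainty. Otherwise leave the question open, remembering that aligned sheets alone can make 1241 cm⁻¹ positive.

**Confirmation.** This explanation has had little testing across silks. Polarized infrared near 1265 cm⁻¹ offers an independent check on orientation.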